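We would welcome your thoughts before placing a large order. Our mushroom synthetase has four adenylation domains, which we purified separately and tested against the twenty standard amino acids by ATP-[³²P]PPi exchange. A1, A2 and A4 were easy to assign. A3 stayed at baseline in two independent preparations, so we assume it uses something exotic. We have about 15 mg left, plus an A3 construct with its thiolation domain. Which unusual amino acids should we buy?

Hold the order, because A3's substrate may already be on your shelf. Your assay sees only domains that can convert their adenylate back to ATP. Hydroxylamine captures the adenylate directly and can reveal activity that exchange misses.

First, put A3 alone through all twenty again. Mix 10 µM protein with 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in 75 mM Tris (300 µL, everything at pH 8). Leave for 16 hours at 30 °C. Stop with 300 µL of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid, pellet the precipitate, and record absorbance at 540 nm. Correct each reading with its enzyme-free counterpart, and pursue the highest that stands well above a reaction lacking amino acid.

Next, load that candidate onto your phosphopantetheinylated construct with magnesium and about two equivalents each of amino acid and ATP. The intact protein should gain the amino acid's mass less 18.01 Da. Generous substrate can attach several residues and make a correct assignment look wrong.

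If trapping is blank too, widen the panel or try retaining the upstream condensation domain.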